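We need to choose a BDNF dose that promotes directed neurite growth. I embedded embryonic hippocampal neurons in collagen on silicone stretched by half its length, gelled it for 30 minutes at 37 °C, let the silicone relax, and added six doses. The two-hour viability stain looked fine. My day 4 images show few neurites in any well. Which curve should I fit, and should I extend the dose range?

Images like these can arise when a mould springs back on collagen that has already set. Most neurons can then die within three days despite staining live at first, so a fitted curve would say little about BDNF. Recast before changing doses. Release the stretch after about five minutes at room temperature, as fibrils first appear and the mixture is still partly liquid, then gel for 30 minutes at 37 °C. Confirm day 3 survival against unstretched gels with live/dead staining and a metabolic assay, and then repeat your original dose series.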